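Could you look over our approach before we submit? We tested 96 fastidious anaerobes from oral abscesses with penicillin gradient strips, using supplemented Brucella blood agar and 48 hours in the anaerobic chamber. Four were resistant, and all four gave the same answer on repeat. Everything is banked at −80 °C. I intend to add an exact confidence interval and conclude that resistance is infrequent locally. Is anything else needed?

Your conclusion depends on the 92 isolates you have not rechecked. Even on your medium, strips tend to understate penicillin minimum inhibitory concentrations (MICs) in these organisms. Missing around half the resistance is plausible, although the direction is better established than the amount. An exact interval only describes sampling error.

1. Revive all 96 for reference agar dilution, giving priority to the susceptible ones.
2. Prepare twofold penicillin dilutions on both sides of your existing breakpoint in Brucella agar containing 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot, alongside reference strains. Read at 48 hours of anaerobic incubation, waiting longer only if drug-free controls grow poorly.
3. Compare the methods. At least 90% of MICs should lie within one dilution, and at least 90% of categories should match. Note disagreements that merely straddle the breakpoint.
4. Divide the false-susceptible count by the number resistant on agar dilution, aiming for 3% or less. Dividing by 96 would disguise the misses.
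5. Publish the agar dilution rate.

If retesting is impossible, drop "infrequent" and explain that the real rate could be considerably higher. Nitrocefin testing offers a cross-check, but negative results cannot exclude resistance.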